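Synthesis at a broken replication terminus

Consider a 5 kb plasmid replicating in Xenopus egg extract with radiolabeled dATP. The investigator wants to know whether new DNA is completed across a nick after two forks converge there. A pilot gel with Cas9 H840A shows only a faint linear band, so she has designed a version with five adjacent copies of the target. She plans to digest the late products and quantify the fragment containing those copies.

The substrate should be changed before this experiment begins. Five tandem Cas9 targets break most plasmids, but they can also hold synthesis at the level expected without repair. Lingering Cas9 is the suspected obstacle. Broken molecules still turn into large products, so loss of the linear band offers no assurance that synthesis has finished.

Because this question does not depend on Cas9, use nicks from which the enzyme has been removed.

1. Build an array of six tet operators alternating with five Nb.BsmI sites, repeating every 23 bp, with all nicks on one strand.
2. Nick the plasmid in vitro and gel-purify the open circles.
3. Prebind Tet repressor for an hour, and add it to the replication extract too. It inhibits resealing but lets forks pass, so expect nearly complete collapse. Omit it for the no-collapse control.
4. Run early samples undigested. Calculate the collapsed fraction, f = 2L/(L + C), from the linear and circular monomer signals. If the linear band is obscured, use f = 2(1 − C/C₀), where C₀ is the control's maximum circular signal. Fast repair makes f an underestimate.
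5. Purify the two-hour products with phenol–chloroform, since spin columns lose large repair products.
6. Digest, and normalize the spanning fragment to a control fragment and to the no-collapse reaction. Include slightly shorter bands, because completed repair often deletes repeats.
7. Test for an excess over 1 − f/2, adjusted for replication efficiency. With complete collapse, half the control signal remains even if nothing is repaired.

If Cas9 must be used, retain one target and accept the faint band. Add the complex for the last ten minutes of licensing, confirm that the guide spares the loading control, and include a nuclease-dead reaction. Follow steps 4 to 7 with about six replicates, as results vary widely. Intermediate target numbers and wider spacing are untested, so check any such design alongside the repressor-protected plasmid.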